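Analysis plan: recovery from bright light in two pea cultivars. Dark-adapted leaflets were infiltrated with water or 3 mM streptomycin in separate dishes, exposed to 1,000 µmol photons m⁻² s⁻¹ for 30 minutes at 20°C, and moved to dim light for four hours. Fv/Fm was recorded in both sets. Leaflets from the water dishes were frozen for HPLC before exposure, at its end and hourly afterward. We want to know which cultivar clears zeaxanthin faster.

A hasty estimate would understate a cultivar's normal clearance rate if it used pigments from streptomycin-treated leaflets. The drug can slow zeaxanthin epoxidation in leaves even when Fv/Fm matches the controls, possibly as an indirect result of blocking photosystem II repair. Here, however, every pigment sample came from the water dishes. Those leaflets never met the drug, so the ordinary comparison is valid and needs no correction or extra control.

For each sample, we will calculate the de-epoxidation state as 100 × (Z + 0.5A)/(V + A + Z), where Z is zeaxanthin, A is antheraxanthin and V is violaxanthin. We will check whether the cultivars reached similar values at the end of exposure, then compare their declines over the four hours, treating individual plants as replicates. If the peaks differ, we will express each decline relative to its light-induced rise.

A faster decline will be reported as faster net zeaxanthin clearance, with a confidence interval for the difference. The streptomycin set will contribute only to the fluorescence analysis.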